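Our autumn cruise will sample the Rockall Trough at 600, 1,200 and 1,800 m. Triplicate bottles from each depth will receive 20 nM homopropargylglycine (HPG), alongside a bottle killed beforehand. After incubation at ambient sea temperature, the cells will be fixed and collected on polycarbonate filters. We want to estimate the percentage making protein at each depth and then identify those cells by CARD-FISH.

Because these cells will be faint, we will click unembedded filters with 5–10 µM Alexa Fluor 488 picolyl azide in fresh copper mixture for 30 minutes in darkness. Standard azide would miss about half the active cells, and the customary embedding beforehand would roughly double background. Agarose embedding and hybridisation will follow washing and drying. We will then dry filters cell-side down on slides coated with 3% gelatine and peel them off, cutting background about threefold. The combination with CARD-FISH is unvalidated, so spare wedges will first be checked for cell and signal retention.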